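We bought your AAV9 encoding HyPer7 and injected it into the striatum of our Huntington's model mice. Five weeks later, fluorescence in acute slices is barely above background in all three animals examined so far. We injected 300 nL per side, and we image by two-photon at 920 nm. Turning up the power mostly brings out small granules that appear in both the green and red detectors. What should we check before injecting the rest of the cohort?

My best bet is that you are exciting the sensor where it is dimmest. HyPer7 is mostly reduced in healthy cytosol, and 920 nm favours the oxidized form. The granules in both detectors are probably lipofuscin, so more power won't help.

The quickest test uses one fresh slice containing the needle track. Image at about 800 nm, which favours the reduced form, and at 920 to 950 nm, collecting green emission. Then add 100 to 200 µM fresh peroxide for five to ten minutes, going to 1 mM if needed. Leave pyruvate and ascorbate out of the ACSF. If cells brighten at 920 nm and dim at 800 nm, the virus works and you can proceed with that ratio. Include an uninjected slice, since NAD(P)H adds background at 800 nm.

If nothing appears, weak expression or a missed injection is next. Stain sections spanning the striatum with a polyclonal anti-GFP antibody, which recognizes HyPer7, and a far-red secondary. Fixed leftover slices will do. Staining confined to the track or ventricle wall suggests reflux or misplacement, so check coordinates with dye, inject at 100 nL per minute and wait ten minutes before withdrawing.

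Faint or absent staining points to the construct or dose. Check that the promoter suits your cells, that the vector isn't Cre-dependent, and that it hasn't been repeatedly thawed. Your 300 nL is modest for striatum, and 500 to 1,000 nL at around 5 × 10¹² genomes per mL is reasonable. Five weeks is long enough.

Strong staining without live signal points to slice health or detection. Check a known GFP sample on the rig, and image 30 to 80 µm below the cut surface.

Hold the cohort until you see a peroxide response. If you need another pilot, compare two doses from a fresh aliquot, including wild-type littermates to reveal any disease effect on expression. If that fails too, send us the lot number and staining images.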